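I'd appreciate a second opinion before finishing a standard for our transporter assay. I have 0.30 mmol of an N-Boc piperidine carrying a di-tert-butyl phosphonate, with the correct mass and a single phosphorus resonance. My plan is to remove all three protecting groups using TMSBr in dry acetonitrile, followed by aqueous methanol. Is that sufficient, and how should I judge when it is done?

Your plan is suitable. The combination that causes trouble is an ethyl phosphonate with a Boc amine, because the ethyl bromide released can alkylate the exposed nitrogen even without added base. That is when 3-mercaptopropyl silica and triethylamine belong in the flask. Your esters are tert-butyl, and they leave as tert-butyl bromide or isobutene, neither of which should appreciably alkylate a piperidine under these conditions. You have no source of ethyl bromide and can omit both additives.

Dissolve the substrate in about 3 mL of dry acetonitrile under nitrogen. Working in the hood, cool it in ice and slowly add 2.4 mmol of TMSBr, roughly 0.32 mL. Let it warm to room temperature, venting through a bubbler because gas is evolved. Follow quenched samples by LC-MS until both esters and the Boc group have gone.

Strip off the volatiles, give the residue an hour in aqueous methanol, and concentrate again. Confirm the mass and the disappearance of the tert-butyl proton signals. The product may be a hydrobromide, so establish its content by quantitative NMR before preparing your standard.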